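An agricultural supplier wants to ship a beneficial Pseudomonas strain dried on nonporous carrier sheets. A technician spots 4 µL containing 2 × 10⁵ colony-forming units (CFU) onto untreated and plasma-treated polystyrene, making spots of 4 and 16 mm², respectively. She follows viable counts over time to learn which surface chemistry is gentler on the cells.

**Are these inocula equivalent?**

They are not. Dose divided by wetted area gives 50,000 and 12,500 CFU/mm². Crowding alone could favor the untreated sheet.

**How should she compare the chemistries?**

She should equalize density by confining identical inocula to equal areas. Failing that, she can dilute the untreated sheet's suspension fourfold and report both doses and drying times.

**Must density matter for these bacteria?**

It strongly prolongs dried virus survival on glass, but this case is an extrapolation. Running a tenfold lower density on each sheet would check it.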